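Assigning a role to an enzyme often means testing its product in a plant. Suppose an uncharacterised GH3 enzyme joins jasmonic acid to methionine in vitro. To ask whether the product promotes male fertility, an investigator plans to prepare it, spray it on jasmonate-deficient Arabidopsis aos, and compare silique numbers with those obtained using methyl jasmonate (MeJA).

The proper positive control is the known active conjugate, jasmonoyl-isoleucine (JA-Ile), sharing the enzyme product's route, vehicle, dose and schedule. MeJA rescues aos reliably but cannot validate a conjugate assay. Plants sprayed with homemade JA-Ile remain essentially sterile, even with the hormone and its metabolites in their flowers, so an active GH3 product could be dismissed in error. Build this control into the first experiment. Where it does not rescue reproducibly, treat the product's failure as inconclusive and keep a role in fertility under consideration.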